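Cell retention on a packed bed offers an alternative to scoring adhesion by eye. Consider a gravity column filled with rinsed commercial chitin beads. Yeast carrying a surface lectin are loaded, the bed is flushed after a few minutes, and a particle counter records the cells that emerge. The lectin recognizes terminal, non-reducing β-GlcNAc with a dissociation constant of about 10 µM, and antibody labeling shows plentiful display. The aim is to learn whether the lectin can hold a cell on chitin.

The packing needs a limited chitinase digestion before this question can be answered. Although chitin consists of GlcNAc, each chain offers this lectin just one terminus, often buried. Weak bonds hold a cell only when several form together, so an untreated bed may let functional cells pass straight through. Cutting the chains supplies more termini.

Incubate loose beads with mixed endo- and exochitinases. An unvalidated starting range is 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 or 240 minutes. Rinse extensively, since the liberated sugars compete for the lectin. Pack matched columns with digested and untreated beads, and run displaying and non-displaying yeast separately on each type. Include 10 mM CaCl₂ if the lectin requires calcium.

Calculate retention as 1 − (cells recovered/cells loaded), using the non-displaying strain to estimate mechanical trapping. Adopt the gentlest digestion that distinguishes the strains and preserves the beads. Specific retention on digested packing alone suggests that ligand access was limiting. Support for this treatment is limited to one lectin and one bead source, so confirm specificity in the column by adding free GlcNAc.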